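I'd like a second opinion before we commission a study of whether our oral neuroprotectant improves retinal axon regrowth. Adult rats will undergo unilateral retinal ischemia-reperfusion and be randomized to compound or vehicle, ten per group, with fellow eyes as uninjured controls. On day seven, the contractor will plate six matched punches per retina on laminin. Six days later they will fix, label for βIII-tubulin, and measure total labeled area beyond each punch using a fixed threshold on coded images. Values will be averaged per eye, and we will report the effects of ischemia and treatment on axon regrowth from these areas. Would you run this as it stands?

Randomization, coded images and averaging per eye deal with allocation bias, observer bias and pseudoreplication. Fellow eyes share the oral exposure and may react mildly to the opposite injury, but vehicle animals still provide a reasonable reference. The larger question is what will occupy the laminin after six days.

A retinal punch sends out cells as well as axons. Ischemia a week earlier makes Müller glia and other cells reactive, which can change how readily they migrate and spread from the cut edge. Although βIII-tubulin identifies ganglion cells well in intact retina, it is less exclusive in culture, where reactive or dedifferentiating non-neuronal cells can express it. Displaced neurons can also travel with the spreading tissue. A fixed threshold would count all of these, and a few broad cells can cover as much area as many thin axons. Adult rat axon outgrowth is usually sparse, so the contamination need not be large to matter.

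This error would follow the experimental groups. Ischemia could reduce axons while increasing the labeled cellular halo, and a compound that calms gliosis could shrink the halo and appear to impair regrowth. Blinding would not correct either effect. Separately, a neuroprotectant could increase axon output merely by leaving more ganglion cells alive, which would be useful but would not demonstrate greater growth capacity.

The study should not run with total labeled area as its endpoint. Contamination is plausible enough to threaten the interpretation, although its size is uncertain. Keep the animal design, but count thin axons crossing set distances from the punch, using nuclear and vimentin counterstains to exclude migrating cells. Also count RBPMS-positive ganglion cells in adjacent tissue at plating, so that regrowth can be reported both per punch and relative to the surviving population.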